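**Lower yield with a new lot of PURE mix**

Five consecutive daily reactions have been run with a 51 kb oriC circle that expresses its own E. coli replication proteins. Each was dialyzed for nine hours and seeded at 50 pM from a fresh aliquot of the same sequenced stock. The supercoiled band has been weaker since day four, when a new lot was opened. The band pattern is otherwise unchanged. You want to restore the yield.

**Diagnosis:** Falling yield can signal takeover by smaller circles when each reaction is seeded with the previous one's product. Deletion products then gain ground with every transfer, and 8% dextran 200,000 is worth including from the start. Here, every reaction began from the same verified stock. Nothing formed on one day could reach the next, so there is no accumulation for dextran or droplets to prevent. Treat this as an ordinary reagent problem.

**Action:** Run the old and new lots side by side in replicate, using one template aliquot and the same outer buffer. Let intermediates finish, measure the supercoiled bands against a dilution series on 0.5% agarose, and compare output divided by input.

If only the new lot is weak, check its storage and translation activity. Add purified replication proteins in groups and then singly, paying particular attention to primase and single-stranded DNA-binding protein. Replace or supplement the lot as needed. If both lots are weak, remake the outer buffer and check the template concentration, membranes and incubator temperature.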